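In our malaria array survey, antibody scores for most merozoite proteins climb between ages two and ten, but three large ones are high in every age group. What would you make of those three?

My first suspicion is the scoring, if these large proteins are printed as several fragments and scored by the highest one, or by any being positive. One fragment that plateaus or saturates early then keeps the score high while the others are still climbing. They may also be truly acquired early, since large, repeat-rich proteins offer many epitopes. I would check in this order:

1. Plot each fragment separately against age. If one stays high and flat while others climb, average the log signals of all fragments at every age. Include the bright one, since it may carry the strongest real response. If the average still looks flat, also report that fragment and the rest separately.

2. Look for a ceiling. Rescan lower if spots approach 65,000, and titrate a few young and older children's sera fourfold. An age gradient emerging on dilution means saturation.

3. Run malaria-naive sera and a secondary-only pad. Signal with naive sera alone suggests cross-reactivity or expression contaminants, so try lysate preabsorption or constructs without repeats. Signal without serum means the detection reagent is binding.

4. If those checks pass, early acquisition is plausible. Samples from six to twenty-four months should show the rise after maternal antibody wanes, and an ELISA with independently made protein would confirm specificity.

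Even if real, the three are best treated as exposure markers until you have evidence linking them to protection.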